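When one number covers parts that behave differently, the part you care about can disappear into it.

The kinase Akt binds a tiny share of a certain protein complex. Collect all the complexes, and a large change in that share is lost among the untouched majority. Collect Akt with its passengers, and you can see it.

Likewise, thawing tiny cartilage spheres straight into serum-free medium can kill their surface cells, probably through osmotic shock. Overall viability stays high because most cells lie inside, so you need imaging to find the damage. Both measurements need the relevant part picked out.

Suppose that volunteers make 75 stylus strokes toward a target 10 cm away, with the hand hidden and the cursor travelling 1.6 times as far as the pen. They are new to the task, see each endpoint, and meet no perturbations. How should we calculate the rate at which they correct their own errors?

Our relevant part is the settled performance, and mixed with it are strokes spent learning the gain. Unlike the untouched complexes or the living cores, those strokes needn't be numerous to take over. Their errors are large and share a sign, so they dominate a regression and lower the rate. Someone who merely guessed the gain badly would seem a poor corrector.

We must isolate the steady state, and its boundary differs between people. Start with each person's last ten signed errors and calculate a robust mean with its 95% confidence interval. Extend backward one trial at a time through the whole series, and keep the window whose interval is narrowest. Confirm that it looks flat and near zero. Within it, robustly regress error change on current error, with an intercept, and report minus the slope.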